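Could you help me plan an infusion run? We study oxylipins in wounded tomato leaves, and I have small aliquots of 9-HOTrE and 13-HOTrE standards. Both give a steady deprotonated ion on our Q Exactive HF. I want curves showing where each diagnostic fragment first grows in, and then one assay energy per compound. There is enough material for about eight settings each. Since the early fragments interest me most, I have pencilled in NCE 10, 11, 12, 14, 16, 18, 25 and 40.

Move most of your settings to NCE 18 and just above, keeping only one lower point. On the HF, lipid mediator spectra often barely change below about 18, even though the software accepts 10. Six of your eight settings could return the same spectrum, leaving effectively three energies for a curve with four parameters.

1. Check each standard with replicate scans at 10, 18 and 20. If 10 and 18 agree within scatter, skip everything between them. If they differ, add lower points. If 20 matches too, search higher for the edge. This check matters because the value of 18 comes from one instrument and compound family, and its cause is unestablished.

2. If the edge is near 18, complete the series with 22, 24, 27, 32 and 40.

3. Extract the precursor and fragments within 5 ppm, and divide each intensity by the summed intensity of its scan.

4. Leave out points below the edge and fit each ion to I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)). E is NCE, s scales the height, δ shifts the curve, and μ and σ govern position and width. Keep σ and E+δ positive. Run bounded Levenberg-Marquardt least squares from a grid of starting values, and retain the fit with the lowest Akaike information criterion. You need at least five distinct energies, counting the whole plateau once.

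5. Plot residuals against NCE and inspect both ends for systematic misfit. With dense data, expect them generally to stay below 0.1 in relative intensity.

6. Choose the assay energy that maximizes the product of your diagnostic fragments' fitted curves, searching only above the edge.

If a fragment is already present on the plateau, you cannot locate its onset. If it already exceeds the precursor there, report that crossover as unresolved.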